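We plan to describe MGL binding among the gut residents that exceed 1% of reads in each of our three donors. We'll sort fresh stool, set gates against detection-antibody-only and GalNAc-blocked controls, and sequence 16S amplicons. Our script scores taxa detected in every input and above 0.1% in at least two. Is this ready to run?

Most people would ask about nonspecific staining, but your two gating controls already address that.

The step I examined was the fixed abundance floor. Rules of that sort do harm when some of the things you want fall beneath them, because those are lost together and unseen. In brain imaging, a brightness cutoff can remove cortex dimmed by EEG equipment and leave it looking inactive. In lectin sorting, the casualties are binders detectable only in positive fractions, often resembling contaminants, which a search for new binders should test in culture.

Your subject, however, is residents above 1% in every donor. Each of them clears the floor at least tenfold, so nothing you intend to describe can be rejected. Go ahead with the script. For each donor, multiply the positive proportion of events by the taxon's positive-to-input abundance ratio, then rank by the mean.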